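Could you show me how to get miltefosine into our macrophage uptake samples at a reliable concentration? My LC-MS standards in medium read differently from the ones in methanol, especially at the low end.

The likeliest cause is matrix suppression in the LC-MS, followed by adsorption to tubes and tips, which hits low concentrations hardest. Miltefosine also binds albumin, so recovery and uptake both depend on serum.

1. Make a 10 mM stock in methanol and do serial dilutions in methanol, avoiding dilute, protein-free aqueous intermediates.

2. Spike into warm complete medium in low-binding tubes, keeping solvent at 0.1% and the serum lot and percentage fixed. Sample the medium from wells at time zero to measure the actual dose.

3. After uptake, wash cells quickly with cold PBS containing fatty-acid-free BSA, around 0.5%, to remove surface drug, then with plain PBS. Include cell-free wells to measure plastic binding.

4. Extract with at least four volumes of methanol containing deuterated miltefosine as internal standard, then spin.

5. Prepare standards in blank medium for medium samples and blank macrophage lysate for cells. Extract them identically and fit with 1/x² weighting.

To find the cause, compare low and high standards spiked into medium before extraction, into blank extract afterwards, and into methanol. A gap between the first two means losses, while a gap between the last two means a matrix effect, which calls for dilution or better separation from phospholipids. If the low standards read high, inject blanks to check for carryover or an interfering peak.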